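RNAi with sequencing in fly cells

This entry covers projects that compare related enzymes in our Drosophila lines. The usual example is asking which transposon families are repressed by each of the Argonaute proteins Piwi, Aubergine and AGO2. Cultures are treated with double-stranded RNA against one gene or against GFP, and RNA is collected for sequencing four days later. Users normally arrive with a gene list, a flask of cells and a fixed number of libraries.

1. Look up every target in two untreated RNA-seq datasets from the line before making dsRNA. Cultured cells can lack enzymes found in the animal, and treating an absent target yields noise and off-target changes that resemble regulation.

2. Express each value per million of the protein-coding total, with Tbp for comparison. Treat less than 1 as doubtful. This rough cutoff comes from human cells, so let the bench result decide.

3. Measure RNA and protein in your own flask, using ovary extract as a positive control. Include qPCR wells without reverse transcriptase and inspect raw Cts, because background can mimic knockdown.

4. Do this even for published targets. NSD1 has reported phenotypes in human HepG2 cells, although its transcript there reaches only about one hundredth of TBP at best.

5. Transfer libraries from undetectable targets to second, non-overlapping dsRNAs against expressed ones. Study the missing proteins in cells that make them, since unchanged transposon levels here would say nothing about their function.

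6. Submit samples only after each target has dropped from a clear baseline, so that a negative result is interpretable.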